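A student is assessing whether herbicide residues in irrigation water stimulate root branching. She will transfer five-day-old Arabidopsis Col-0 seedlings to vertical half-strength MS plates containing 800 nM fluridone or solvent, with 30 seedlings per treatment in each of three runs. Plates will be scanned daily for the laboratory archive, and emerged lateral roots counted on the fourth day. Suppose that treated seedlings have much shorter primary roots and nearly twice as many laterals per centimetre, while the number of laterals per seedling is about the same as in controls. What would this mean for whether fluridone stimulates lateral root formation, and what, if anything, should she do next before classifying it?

I have a ratio that nearly doubles while its numerator stays put. Eight laterals on a five-centimetre root give 1.6 per centimetre, and the same eight on 2.7 centimetres give about three. Shortening alone therefore accounts for the density change. With 90 seedlings per treatment across three runs, I doubt that anything close to a true doubling in number has been missed.

But does an equal total mean branching was unaffected? A five-day-old root is perhaps one and a half to two centimetres long and already carries primordia. New laterals need roughly three days to emerge, so by day four most visible ones should sit on tissue that existed at transfer, with some on the earliest new growth. Controls will have more of that new tissue. Eight laterals could thus mean five old-segment and three new-segment branches in controls, but eight and none after treatment. That would be a local increase hidden by a loss elsewhere.

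I can separate those cases without growing anything. The segment present at transfer starts at about the same length in both groups and scarcely elongates afterwards, except at its tip. The earliest archived scan locates its end, so counting above and below that point compares tissue of matching age.

Fluridone blocks carotenoid synthesis, causing bleaching and lowering abscisic acid, which makes poor growth unsurprising. Hormone measurements would address mechanism, though, and clearing roots would address unemerged primordia. I need neither to classify visible branching.

I am confident these results show inhibited primary root growth and do not demonstrate stimulated lateral formation. Before classifying fluridone, she should use the archived scans to recount day-four laterals above and below the tip position at transfer. Unless the older segment consistently carries more than in controls, indicating local promotion, she should record no branching stimulation at 800 nM over four days.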